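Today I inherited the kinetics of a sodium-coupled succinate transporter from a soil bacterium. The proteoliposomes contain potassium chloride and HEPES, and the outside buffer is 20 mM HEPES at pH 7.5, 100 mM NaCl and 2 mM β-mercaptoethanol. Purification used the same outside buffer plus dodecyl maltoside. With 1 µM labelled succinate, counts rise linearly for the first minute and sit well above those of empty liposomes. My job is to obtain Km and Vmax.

I should keep this buffer and run the ordinary substrate series. Additives become a concern for such a carrier when they share succinate's binding groups and greatly outnumber it. TCEP, for instance, has three carboxylates and, despite its bulk, can push uptake to background at a few millimolar. Here the reductant is β-mercaptoethanol, which has no carboxylate. Nothing else in the assay or purification buffer offers a pair of acidic groups either, so there is no suspect to titrate.

I will start with about eight succinate concentrations spread widely, then adjust them to cover roughly a fifth of Km to ten times Km. At each one I will take early time points, confirm that they are linear, and subtract the matching empty-liposome counts. The ion gradients and pH will stay the same throughout.

After converting counts to moles with the specific activity of each mixture, I will fit v = Vmax × S/(Km + S), where S is the succinate concentration. I can report both parameters with their uncertainties in the usual way.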